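A strong protein band from centrifuged culture fluid is commonly read as evidence of non-infectious virus-like particles. Yet mutants that build no recognisable particles can give one, probably because protein shed on membrane scraps also pellets. Microscopy tells them apart.

Coral ecologists face something similar when they count fertilised eggs as matings between colonies. Low counts can consist wholly of self-fertilised eggs, despite negative controls, as genotyping reveals. Neither total identifies what produced it.

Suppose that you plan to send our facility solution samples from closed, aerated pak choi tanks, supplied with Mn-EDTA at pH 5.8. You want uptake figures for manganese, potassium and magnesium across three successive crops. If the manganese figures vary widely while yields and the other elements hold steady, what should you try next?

More solution samples would only refine another total of mixed origin. Like the band or the egg count, depletion includes the event you want plus anything that mimics it, so your highest apparent uptakes may be inflated.

We can only suspect this in pak choi. In lettuce, the share of depleted manganese missing from plants runs from zero to over half, for unconfirmed reasons, and can be large despite chelation and pH control. Don't assign it to roots by default. Send us dried, weighed roots, young leaves and mature leaves separately, and we will sum mass times concentration. With solutions alone, we report an upper bound on uptake and apply no standard deduction.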